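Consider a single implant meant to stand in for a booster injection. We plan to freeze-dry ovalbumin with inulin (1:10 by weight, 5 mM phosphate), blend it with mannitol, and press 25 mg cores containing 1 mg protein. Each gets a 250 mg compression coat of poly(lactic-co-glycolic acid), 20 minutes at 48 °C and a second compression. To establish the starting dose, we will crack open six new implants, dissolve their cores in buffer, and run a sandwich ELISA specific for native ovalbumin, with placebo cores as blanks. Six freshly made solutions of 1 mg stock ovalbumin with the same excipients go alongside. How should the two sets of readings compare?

The two sets should read about the same, near 1 mg of native ovalbumin each, with the implants perhaps slightly lower and more scattered because of weighing and recovery. We might wonder whether drying or heating unfolds the protein, but a tenfold excess of inulin forms a glass that replaces its hydrogen bonds to water and keeps the molecules apart. Kept dry, that glass stays rigid far above 48 °C. Even in solution, ovalbumin needs roughly 70 to 80 °C to unfold, so our 20 minutes of warming softens the coat while sparing the antigen. With placebo cores reading at background, we should establish a starting dose close to nominal.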